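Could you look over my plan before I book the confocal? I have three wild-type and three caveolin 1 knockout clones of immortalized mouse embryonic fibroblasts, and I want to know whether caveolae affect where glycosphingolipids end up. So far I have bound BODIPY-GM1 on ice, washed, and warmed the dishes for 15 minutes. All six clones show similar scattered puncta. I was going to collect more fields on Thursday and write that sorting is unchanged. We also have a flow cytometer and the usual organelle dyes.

Load the cells continuously with 5 µM albumin-complexed BODIPY-GM1 for 3 hours at 37 °C, leaving the probe in throughout. Caveolae bud slowly, and other routes probably dominate early uptake, so your images could match even if the knockouts missort lipid under sustained excess. Extending the chase after cold binding adds no lipid, so do not assume it is a substitute. After loading, proceed as follows.

1. Wash, and chase in probe-free medium for 1 hour at 37 °C.
2. Add 20 nM LysoTracker Deep Red near the end of the chase, and image live.
3. For each cell, divide background-corrected BODIPY intensity within the LysoTracker mask by whole-cell intensity. Estimate chance overlap by shifting one channel more than a punctum's width.
4. Measure total retained probe by flow cytometry.
5. Run cold-binding and 15-minute controls in parallel. Matching genotypes there argue against unequal labeling or early trafficking as explanations.
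6. To exclude a dye artifact, load 5 µM unlabeled GM1 with 0.2% albumin for 3 hours. Look for lysosomal inclusions with 0.5 µM Nile red or electron microscopy.
7. Check probe metabolism by thin-layer chromatography and lysosomal function with a cathepsin substrate. Both should be similar across genotypes if missorting is responsible.

Expect a perinuclear pool in loaded wild-type cells, and use a marker before calling it Golgi. Knockouts should largely lose that pool, show bright LysoTracker-positive puncta, and retain more lipid.

The evidence is largely qualitative and rests on few fibroblast clones, and other labs' results are mixed. Check that the pattern holds across your clones and, ideally, reverses when you restore caveolin 1. The roles of dose and time have not been separated, and the minimum exposure is unknown. Limit your conclusion to lipid excess in culture, since this design says nothing firm about initial uptake rates, normal lipid loads, or animals.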